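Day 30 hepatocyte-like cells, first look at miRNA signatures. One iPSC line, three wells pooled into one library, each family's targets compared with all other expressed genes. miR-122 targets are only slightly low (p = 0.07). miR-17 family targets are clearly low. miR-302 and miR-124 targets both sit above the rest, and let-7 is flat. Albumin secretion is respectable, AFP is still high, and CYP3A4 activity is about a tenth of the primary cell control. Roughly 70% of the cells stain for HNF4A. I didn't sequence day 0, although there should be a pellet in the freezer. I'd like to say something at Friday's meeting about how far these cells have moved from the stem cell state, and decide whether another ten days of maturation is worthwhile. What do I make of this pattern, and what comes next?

Your cells look like immature, fetal-like hepatocytes, but that conclusion rests on the albumin, AFP, CYP3A4 and HNF4A. The target pattern can't yet tell you how far they have moved. Within one library, low targets suggest an abundant miRNA, but high and flat targets both just mean no detected repression. High sets may partly reflect which genes they contain, including differences in UTR length, GC content and tissue bias.

So high miR-302 targets don't demonstrate that it has been lost, or even that it is scarcer than let-7. The miR-124 result illustrates this. It is neuronal and should be scarce at both ends of your differentiation, yet its targets look like those of miR-302. Low miR-17 targets suggest that family is active, which would fit immaturity. Weak miR-122 and flat let-7 fit too, but are only hints, since an abundant miRNA can leave no signature. The p-value compares genes and says nothing about reproducibility between cultures.

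Find the day 0 pellet and run miRNA qPCR on it alongside day 30 and your primary cells, using an extraction that retains small RNAs. Measure miR-302a, miR-122, let-7a and miR-17 against two stable references, and add POU5F1, LIN28B, CYP3A7 and CYP3A4 mRNAs. I'd expect miR-302 and POU5F1 to have collapsed and miR-122 to have risen. Low let-7 with persistent LIN28B and a high CYP3A7 to CYP3A4 ratio would support a fetal state. If the pellet is missing, undifferentiated cells of the same line will do. Later, sequence both time points from three differentiations and score targets on fold changes, matching for UTR length. A rise in miR-302 targets from day 0 would then support lost repression.

I'd run a few wells for the extra ten days, measuring albumin, AFP and CYP3A4 activity per viable cell at days 30, 35 and 40. Time alone often gives only modest gains, so try a Matrigel overlay or spheroids in parallel if you have spare cells. Adopt the longer protocol if CYP3A4 rises and AFP falls while albumin holds.

On Friday you could say: "In this first differentiation, about 70% of cells are HNF4A positive, and the cultures secrete albumin but remain immature. Next we'll compare directly with day 0 and test longer maturation."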